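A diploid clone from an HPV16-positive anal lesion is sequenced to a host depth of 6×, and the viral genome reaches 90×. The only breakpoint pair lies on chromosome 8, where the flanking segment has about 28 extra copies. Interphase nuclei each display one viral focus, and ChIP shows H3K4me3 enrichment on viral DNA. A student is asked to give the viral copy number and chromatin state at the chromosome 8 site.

**1. How many copies can she assign to chromosome 8?**

She cannot yet say. The cell contains 2 × 90 / 6 = 30, but a virus-only tandem array could accompany the mapped virus-host array. Its two host junctions are easily missed, neighboring foci can merge, and the agreement between 28 and 30 is too approximate to exclude it.

**2. Which experiments would settle the count?**

She needs a virus-probed Southern blot using a single cutter, alongside a noncutter to check for episomes. Head-to-tail copies run at 7.9 kb, while alternating copies give junction bands. If junction bands carried two-thirds of the signal, about 20 copies would be alternating. She should cross-check by fiber-FISH at the same passage, using viral and flanking probes and classifying about a hundred virus-positive fibers, including unflanked ones. Because fibers break, the highest counts best estimate array size.

**3. Does the H3K4me3 enrichment describe this site?**

It describes the average viral copy, so silent copies elsewhere would dilute an active site's enrichment. Site-specific evidence must come from fragments crossing the junctions and from the flanking DNA.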